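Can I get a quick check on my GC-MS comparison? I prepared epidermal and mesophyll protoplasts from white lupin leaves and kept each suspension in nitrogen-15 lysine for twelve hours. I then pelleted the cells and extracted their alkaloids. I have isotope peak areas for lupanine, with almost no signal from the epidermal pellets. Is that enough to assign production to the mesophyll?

That assignment could write off an active tissue merely because its cells failed to keep their product. In narrow-leafed lupin, isolated epidermis is almost emptied of alkaloids after several hours in medium, despite being a major source. White lupin protoplasts may behave differently, so compare their unlabeled lupanine before and after incubation. The supernatant may not settle things, because lost alkaloid could have been metabolized.

Keep the GC-MS, but reverse the order of work. Stand whole detached leaves with their petioles in 5 mM labeled lysine, using ordinary lysine for controls. At 0, 6, 10, 18 and 24 hours, peel three or more leaves and freeze the fractions immediately. Remember that a leaf stripped underneath still carries its upper epidermis.

Look for an early lead in both normalized labeled lupanine and 100 × labeled / (labeled + unlabeled). Measure labeled lysine in a derivatized aliquot to see whether unequal supply accounts for it. Then test lysine decarboxylase expression in fresh fractions, as feeding alone cannot exclude fast import.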